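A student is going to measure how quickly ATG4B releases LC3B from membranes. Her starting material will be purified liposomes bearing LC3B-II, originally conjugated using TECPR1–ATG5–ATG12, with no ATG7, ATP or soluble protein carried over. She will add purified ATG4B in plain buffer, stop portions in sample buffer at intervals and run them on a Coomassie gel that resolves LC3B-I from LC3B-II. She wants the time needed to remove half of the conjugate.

**Question 1. When does the fast LC3B band give too high a figure for lipidated protein?**

It does so in purified TECPR1 conjugation mixtures, where ATG7 and ATP also produce a soluble LC3B species that travels with LC3B-II. Scanning the unfractionated mixture then counts both as membrane-attached protein.

**Question 2. Does that apply to this student's samples?**

It does not. Her liposomes bring no soluble protein with them, so none of that species is present at the start. Her incubation also lacks ATG7 and ATP, both of which are needed to make more. The fast band therefore represents LC3B-II, and its conversion to the slower band reports delipidation.

**Question 3. How should she obtain the half-time?**

She should load the whole samples as planned and measure both bands in each lane. The fraction still lipidated is the fast band divided by the sum of the fast and slow bands. She should plot this against time and read off the point at which it reaches half its starting value.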